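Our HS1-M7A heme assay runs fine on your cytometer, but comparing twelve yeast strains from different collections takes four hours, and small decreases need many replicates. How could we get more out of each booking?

I would try barcoding the strains and running them in pools, with a reference strain in every tube. That cuts sample changes and lets you correct for drift and handling differences, which helps with small decreases.

Check each strain's HAP1 genotype and baseline too. M7A suits Hap1-defective S288C derivatives, but functional Hap1, as in W303, lowers free heme and often leaves M7A too empty to show a decrease. High-affinity HS1 may need fewer replicates there, so read both sensors once and keep whichever has more room to fall relative to noise.

Grow the strains separately, then label their walls with concanavalin A conjugates in violet-excited and far-red colors, clear of EGFP and mKATE2. Two dyes give four codes (neither, either or both), so four tubes cover twelve strains plus a reference in each. Start around 25 µg/mL for 10 minutes, wash well, and pool just before reading. Pilot this against unpooled samples with the labels swapped, checking for clumping and spillover into mKATE2. Flocculent strains are best run alone.

Collect about 10,000 sensor-positive singlets per strain. Beyond that, independent cultures improve precision more than extra events do. Keep separate depleted and saturated calibrations for each background and sensor, since their endpoints can differ, but finish those incubations before your booking starts.

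If labeling shifts the ratios, use a 96-well loader where available, with randomized positions and a reference in each row. At about a minute per well, twelve strains in quadruplicate take under an hour, plus controls. For large differences, a plate reader screen can also spare the cytometer. Whichever you choose, match medium and harvest density closely, because culture variation often determines how many replicates you need.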